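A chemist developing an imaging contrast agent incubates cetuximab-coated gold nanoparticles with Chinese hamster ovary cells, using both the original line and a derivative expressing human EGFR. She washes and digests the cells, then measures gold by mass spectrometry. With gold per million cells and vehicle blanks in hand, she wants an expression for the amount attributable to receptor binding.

Most people would subtract parental from engineered readings. However, blank-corrected gold has three possible sources: human receptor (H), hamster receptor (O), and nonspecific uptake (N). Cetuximab's failure to bind mouse EGFR does not establish that O is zero.

Engineered cells give U = H + O + N, so subtracting the parental O + N yields, at best, H. Saturating free cetuximab, present from an hour before dosing, leaves B = N. Therefore, U − B gives H + O in engineered cells and O in parental cells. Block both lines, because O may or may not exist in this host.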